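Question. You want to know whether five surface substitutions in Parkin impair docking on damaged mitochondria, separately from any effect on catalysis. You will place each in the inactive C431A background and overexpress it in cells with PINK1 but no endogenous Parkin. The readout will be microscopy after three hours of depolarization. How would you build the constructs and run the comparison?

Model answer. Each substitution will be judged in a protein that also carries another mutation and some means of detection. Such alterations act together, and can leave no room for the effect of interest. In Toxoplasma, a fluorescent degradation tag on a kinase can depress gliding before induction, probably through bulk, so that removing the kinase appears to cost nothing.

C431A with GFP or HA would set a similar floor. Here the mutation is responsible, since Parkin can no longer deposit ubiquitin for PINK1 to convert into extra docking sites. The reference would barely translocate, and damaging substitutions would look harmless. A smaller tag, which helps in the parasite, would not cure this.

A self-associating tag raises the baseline. Oligomeric Ash or dimeric GST restores C431A accumulation without feedback, probably because each molecule bound to phospho-ubiquitin carries others with it. The same strategy makes transient E2 binding visible. Build the whole series with Ash, using C431A alone as the positive reference and C431A with A320R, which disrupts phospho-ubiquitin binding, as the expected negative. Include vehicle controls and score over 100 cells in each of three experiments. Interpret retained recruitment cautiously, because clustering could conceal a mild docking defect.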